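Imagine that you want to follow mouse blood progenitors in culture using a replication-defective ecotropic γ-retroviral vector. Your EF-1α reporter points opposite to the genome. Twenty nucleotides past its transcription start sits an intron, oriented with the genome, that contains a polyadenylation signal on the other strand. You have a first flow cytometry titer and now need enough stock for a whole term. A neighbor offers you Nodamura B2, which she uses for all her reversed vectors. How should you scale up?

Nearly everyone would accept the offer, reasoning that two remedies must beat one. But ask what each remedy does. Opposing transcripts anneal, and the cell's response to that double-stranded RNA cuts vector output. B2 dampens the response. Your construct removes the trigger by ending the reporter transcript almost as soon as it begins. The intron is then spliced from the genome, so your progenitors receive a working reporter.

What is left for B2 to contribute? Only its cost, and your titer can fall. Perhaps it binds folded regions of the genome and hampers packaging, although that has not been shown. So scale up with just the transfer, packaging and envelope plasmids.

This advice rests on little evidence. To check it, make at least three pairs of stocks, with B2 or an equal amount of empty DNA, and titer them below 20% positive cells.

And if output is still poor? Look for splice sites on either side of the packaging signal. With VSV-G, also ask whether intron-free progeny are transducing your producers and bringing the duplexes back.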